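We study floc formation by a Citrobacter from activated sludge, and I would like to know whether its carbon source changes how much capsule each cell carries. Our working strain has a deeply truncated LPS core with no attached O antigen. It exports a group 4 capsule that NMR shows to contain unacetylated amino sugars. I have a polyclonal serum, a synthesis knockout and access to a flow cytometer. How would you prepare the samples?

I would put the cells into dilute formalin straight from the first gentle spin. With the usual routine of washing, labeling and then fixing, an unanchored capsule can be discarded with the supernatants, and differences in handling could pass for an effect of carbon source.

Suspend unwashed mid-log cells at 2 × 10^7 per mL in plain PBS containing 0.5% formalin, meaning a 1:200 dilution of 37% formaldehyde. Rock them overnight at room temperature. Only then wash and label, allowing one cold hour for each antibody and washing after each. Try serum dilutions from 1:500 to 1:10,000, choose the one that best separates your strain from the knockout, and subtract the secondary-only mean.

Formaldehyde does react with amino sugars, but here that probably helps by tying chains to one another and to surface proteins. It need not prevent recognition by a polyclonal serum.

This is unproven for your polymer, so compare fixed and live halves of several cultures, with knockout and unrelated-serum controls for both. If the fixed halves are dimmer, suspect epitope damage and shorten the exposure.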